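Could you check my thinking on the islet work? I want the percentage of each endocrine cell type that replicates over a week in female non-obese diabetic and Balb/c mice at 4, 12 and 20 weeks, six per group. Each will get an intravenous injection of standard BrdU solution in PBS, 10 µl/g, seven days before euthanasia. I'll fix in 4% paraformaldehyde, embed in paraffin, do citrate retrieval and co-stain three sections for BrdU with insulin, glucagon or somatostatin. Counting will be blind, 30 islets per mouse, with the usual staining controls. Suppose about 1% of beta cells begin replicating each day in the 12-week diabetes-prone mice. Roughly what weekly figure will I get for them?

The figure depends on how long the BrdU is available. After one intravenous injection, it is cleared within roughly an hour or two. It labels cells that are in S phase during that window, and the remaining seven days are a chase. Cells that begin replicating on later days will go unmarked, and your staining controls will look fine regardless.

If 1% of beta cells begin replicating daily and S phase lasts roughly six to eight hours, about 0.25–0.33% are in S phase at any moment. Adding those that enter while BrdU is still circulating gives about 0.3–0.4%. Most will then divide into two labelled daughters, bringing you to roughly 0.6–0.8%. Immune killing could lower that further if it favours those cells. By comparison, about 7% of the starting population would actually begin replicating over the week.

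BrdU can also mark DNA repair or disturb division, which is worth considering in inflamed islets. However, repair incorporates far less label than genome replication and rarely gives strong nuclear staining, while one standard dose should have little effect on division. Neither is likely to approach the tenfold shortfall caused by the brief exposure.

You should therefore expect roughly 0.5–1% BrdU-positive beta cells, reflecting replication on the injection day, and it won't be a weekly percentage. With a few thousand beta cells counted per mouse, that is perhaps ten to twenty positives, and you may find almost none among the scarcer alpha and delta cells. For a weekly measure, give BrdU throughout the seven days, using an osmotic pump or about 0.8–1 mg/mL in drinking water, protected from light and changed regularly. A pump avoids unequal dosing if some mice become diabetic and drink more. Continuous labelling could give up to roughly 13% positive cells, because both daughters are counted, so correct for that when reporting the fraction that replicated.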